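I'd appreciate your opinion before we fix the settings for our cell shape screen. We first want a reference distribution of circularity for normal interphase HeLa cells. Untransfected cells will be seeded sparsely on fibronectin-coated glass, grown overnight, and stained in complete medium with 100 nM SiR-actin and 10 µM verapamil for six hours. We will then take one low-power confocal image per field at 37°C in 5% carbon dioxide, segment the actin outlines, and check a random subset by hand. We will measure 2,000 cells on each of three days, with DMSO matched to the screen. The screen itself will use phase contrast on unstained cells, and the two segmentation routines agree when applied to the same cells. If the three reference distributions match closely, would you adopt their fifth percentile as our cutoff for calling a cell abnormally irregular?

Six thousand cells is plenty for locating a fifth percentile, since each day puts about a hundred cells below it. A single low-power exposure leaves little opportunity for light to alter their shapes, and sparse seeding limits merged outlines. Your hand checks and the agreement between routines also deal with my main measurement worry, which is that circularity is very sensitive to how a perimeter is traced.

That agreement, though, shows that both methods give the same answer for a given cell. Are stained cells the same shape as unstained ones? SiR-actin is derived from jasplakinolide, and it can stabilize the filaments it makes visible. At 100 nM alone it is often well tolerated, but you are adding verapamil, which improves staining by blocking export of the probe. The brighter outline comes with a higher dose inside the cell, held for six hours, and verapamil has its own effects on calcium channels. Matching the DMSO accounts for neither compound.

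Cell edges are shaped by continual actin turnover, so even a modest disturbance could move the tail you care about. If treatment damps protrusion and smooths the cells, your fifth percentile will be too high, and the screen will call too many normal cells irregular. If it causes uneven retraction, the cutoff will be too low and you will miss real hits. I cannot tell you which would happen, and the shift may be small. However, three closely matching days would give no reassurance, because the same treatment would introduce the same bias each time.

You could spend time establishing that the stain is harmless, but you already have a validated way to outline cells without it. So I would not adopt this cutoff. Collect the three reference sets by phase contrast on unstained cells, without verapamil and under the screen's own plating and DMSO conditions, and take the fifth percentile from those. I am confident that is the better reference, remembering that it will flag one normal cell in twenty by definition.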